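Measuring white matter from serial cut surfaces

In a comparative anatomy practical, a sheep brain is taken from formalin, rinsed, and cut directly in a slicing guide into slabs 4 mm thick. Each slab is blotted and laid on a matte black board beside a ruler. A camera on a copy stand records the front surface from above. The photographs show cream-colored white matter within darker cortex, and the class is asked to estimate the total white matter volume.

The ordinary copy-stand arrangement suits this material. Keep the sensor parallel to the cut surface, light the slab evenly from both sides, and use one exposure throughout. Support the ruler level with the tissue surface so that the scale is correct.

Outline the white matter on the front of each slab, counting only the cut surface and excluding any sloping outer cortex. Add the areas in square millimeters and multiply by 4 mm. Ideally, the first cut falls at a random position within the first interval. Have a second observer retrace several slabs to check consistency, and expect thin tracts to be sampled coarsely.

Different optics become necessary when a brain is infiltrated with paraffin. Translucent wax lets structures below the cutting plane enter the picture. Polarized imaging at Brewster's angle suppresses them, and a lamp offset of a few degrees then recovers the contrast lost under knife marks. These slabs went straight from fixative to the knife. They contain no wax, are effectively opaque at this scale, and retain their natural contrast, so the overhead photographs can be measured as taken.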